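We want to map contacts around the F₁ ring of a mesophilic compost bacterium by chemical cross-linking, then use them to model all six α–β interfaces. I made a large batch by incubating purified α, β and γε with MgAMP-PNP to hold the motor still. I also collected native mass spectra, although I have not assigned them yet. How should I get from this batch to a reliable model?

Confirm that this batch contains three αβ pairs per complex before you cross-link it. Assembly in AMP-PNP can yield nothing beyond α₂β₂γε, as the final pair appears particularly sensitive to the nucleotide. Such a particle still produces α–β cross-links, and identical subunit copies give identical peptides, so you could unknowingly fit a closed ring to data from an incomplete one.

From your construct masses, compute M(γε) + 2M(αβ) and M(γε) + 3M(αβ). Expect values near 270 and 380 kDa, with lighter companions that have shed ε.

The effect has not held uniformly across labs, so check it with small reactions containing ATP, ADP, ATPγS, AMP-PNP or no nucleotide. Use α:β:γε at 3:3:1 and 2 mM each of MgCl₂ and nucleotide, allow one hour at 4 °C, and retain both additives in the measurement buffer. If ATP shows the heavier species and AMP-PNP lacks it under matching conditions, cross-check by gel filtration. Then remake the batch with ADP or ATPγS, verify its mass and isolate the complete rings for cross-linking.

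Adding AMP-PNP to already assembled F₁ is a separate case, which this concern does not rule out.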